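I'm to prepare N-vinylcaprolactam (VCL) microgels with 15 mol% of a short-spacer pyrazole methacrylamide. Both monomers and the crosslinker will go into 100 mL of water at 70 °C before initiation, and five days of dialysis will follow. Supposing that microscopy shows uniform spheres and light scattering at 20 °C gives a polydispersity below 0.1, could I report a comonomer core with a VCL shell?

I'd be inferring a structure from the order in which things react. Yet being slower doesn't guarantee being added later. The first material formed may be something that the second ingredient cannot join, and one ingredient alone can make very regular particles.

My methacrylamide is the early one, and its pyrazoles, close to the backbone, probably make the chains too hydrophobic for VCL. Neither measurement would reveal that, so I could be reporting a shell that doesn't exist. At this batch loading I should expect nearly pure comonomer particles, with little or no thermal response.

Before claiming anything, I'll compare sizes at 20 and 50 °C and record proton NMR of weighed, dried product in deuterated chloroform with benzyl benzoate. Unchanged size and missing poly(VCL) signals would indicate exclusion. I'd then lower the loading or add comonomer about three minutes after initiation, and measure again, since a delay only reduces enrichment.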